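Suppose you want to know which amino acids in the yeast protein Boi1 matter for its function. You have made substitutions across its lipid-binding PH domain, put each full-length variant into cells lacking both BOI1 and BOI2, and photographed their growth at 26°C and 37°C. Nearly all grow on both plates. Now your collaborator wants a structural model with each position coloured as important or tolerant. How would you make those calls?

Before you colour anything tolerant, you need another plate. You are treating 37°C as the hardest test, but a boi1 mutant can pass it and still fail at 35°C. Why? Cells respond to heat. One proposal, still unproven, is that they make more PI(4,5)P2, giving a feeble PH domain more lipid to grip. Your map could then label important residues as unimportant, and turning the incubator higher would not reliably correct it.

So spot serial dilutions of every variant, with the parent, at 26°C, 35°C and 37°C, adding 33°C if you can. Measure the shelves and wait two days. Count failure at any temperature where the parent grows as a defect, and confirm that the wild-type gene rescues it.

Use the same centromeric vector throughout, because these conditional alleles have been obtained on such plasmids and not through integration. Don't substitute the isolated domain without retesting, since it can lose the recovery at 37°C. And remember that we know this behaviour for one gene in one background. Elsewhere, you have to check.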